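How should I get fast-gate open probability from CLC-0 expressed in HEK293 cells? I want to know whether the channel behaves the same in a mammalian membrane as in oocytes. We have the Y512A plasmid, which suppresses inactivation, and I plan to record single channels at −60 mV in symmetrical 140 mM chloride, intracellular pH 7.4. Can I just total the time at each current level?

**Best answer:** That risks an underestimate. In oocyte patches under your conditions, Y512A still shuts both pores often, sometimes briefly enough to pass for fast gating. Expect this in HEK293 cells, and check for it. The brief extras are probably slow gating, though an additional closed state in each pore may contribute.

Get C212S if you can. With either construct, filter at 100 Hz, idealize into three levels, and delete zero-current events over 50 ms, subtracting them from total time too. Then Po = (T₁/2 + T₂)/(T₀ + T₁ + T₂), where the subscripts count open pores.

Is that guaranteed to work? No. The cutoff is serviceable, but has not been shown to beat others, and shorter slow closures survive it. Confirm that your fast closures average about 10 ms, so that you lose under 1% of them. Report the fraction of time removed and Po for cutoffs of 40 to 100 ms.

Keep the cutoff if the remaining zero-current durations follow one exponential and occupancies match (1−Po)², 2Po(1−Po) and Po². Otherwise, fit additional closed states.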